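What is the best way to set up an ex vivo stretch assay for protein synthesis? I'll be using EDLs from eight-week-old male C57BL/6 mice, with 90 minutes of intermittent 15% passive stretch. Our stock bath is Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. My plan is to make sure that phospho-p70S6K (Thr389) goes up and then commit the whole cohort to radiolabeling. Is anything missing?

Checking the blot and then trusting the bath is the usual approach, but the blot passes in a bath where the synthesis assay shows no response. In your supplemented Krebs, stretch increases Thr389 phosphorylation with no detectable increase in synthesis. You could spend the cohort and wrongly decide that stretch has no effect.

Use high-glucose DMEM, in which both readouts go up. The reason for the difference is still unresolved. Run the baths at 37 °C on 95% O₂/5% CO₂ and swap the medium every 30 minutes. Add ³H-phenylalanine for the final 30 minutes, and compare protein-bound label with that in the unstretched opposite EDL, also in DMEM.

If you're attached to Krebs, test it by incorporation in several mice, alongside DMEM pairs with the same total phenylalanine and tracer. A clear rise in Krebs means you can keep it. No rise in either means you should check stretch, viability, labeling and animal numbers. If only DMEM responds, a small pilot may have missed something in Krebs, but switch anyway and redo your signaling controls in DMEM.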